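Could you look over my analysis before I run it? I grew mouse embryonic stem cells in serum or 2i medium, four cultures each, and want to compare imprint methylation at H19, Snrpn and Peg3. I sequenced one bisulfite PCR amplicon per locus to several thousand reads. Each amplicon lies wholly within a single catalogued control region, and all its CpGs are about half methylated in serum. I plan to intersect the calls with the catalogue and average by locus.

Your amplicons sit entirely inside the annotated intervals, so the intersection cannot discard a measured CpG. Catalogue edges cause trouble when sequencing also covers imprinted sites between or just beyond the intervals, as RRBS can. Those cases call for inspection and perhaps merging or extension. You have no such sites, so proceed as planned. Keep CpGs with at least 20 reads in every culture, compute 100 × methylated reads / total reads, and average per amplicon. Compare the media using cultures as replicates, and report the values as applying to the stretches amplified.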